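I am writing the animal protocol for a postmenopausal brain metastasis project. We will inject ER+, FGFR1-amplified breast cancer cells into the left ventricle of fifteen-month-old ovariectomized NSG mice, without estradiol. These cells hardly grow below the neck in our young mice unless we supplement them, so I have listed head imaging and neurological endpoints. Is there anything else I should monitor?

Plan for metastases outside the brain in most or all of these mice. Estrogen dependence measured in young animals is not a fixed property of your cells. An aged host can support growth in both brain and body without estradiol, even after ovariectomy.

Image the head and body separately, and confirm affected organs ex vivo. Add humane endpoints for weight loss, breathing, mobility and systemic burden, which may end the experiment before neurological signs appear. The evidence covers few lines, so first pilot yours in mice of this age.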